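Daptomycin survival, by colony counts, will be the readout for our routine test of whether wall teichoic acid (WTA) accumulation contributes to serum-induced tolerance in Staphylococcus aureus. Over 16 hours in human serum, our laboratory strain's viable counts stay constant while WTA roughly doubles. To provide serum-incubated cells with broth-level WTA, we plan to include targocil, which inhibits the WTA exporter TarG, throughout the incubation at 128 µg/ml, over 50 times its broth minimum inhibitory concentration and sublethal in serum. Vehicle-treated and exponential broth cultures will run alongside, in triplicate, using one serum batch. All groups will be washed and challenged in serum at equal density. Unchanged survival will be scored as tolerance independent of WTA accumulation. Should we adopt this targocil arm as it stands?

Let's start with whether targocil will work in serum. Protein binding could eat into that fiftyfold margin, so broth-level WTA is still an expectation. Killing during the incubation isn't a concern, since the dose is sublethal, and constant counts argue against selecting a resistant population. The vehicle arm covers the solvent, and equal densities and one serum batch keep the challenge comparable.

But what happens inside a cell when TarG stops? It keeps starting WTA chains, which are now stranded on undecaprenyl phosphate on the inner face of the membrane. Peptidoglycan synthesis needs that same carrier. And these cells are evidently still making wall material, because their WTA doubles without any rise in counts. So over 16 hours I'd expect targocil to tie up carrier, restrict peptidoglycan synthesis and provoke envelope stress. Blocking export can also suppress autolysis.

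Would any of that affect daptomycin? Very plausibly, since it binds carrier-linked wall precursors together with phosphatidylglycerol. Fewer targets or less autolysis could protect the cells, while less peptidoglycan could sensitise them. Washing removes free targocil, but it needn't reset that state before killing begins, and being sublethal only tells us that the cells survive it.

So unchanged survival could mean that you lost protection from WTA and gained protection from the export block. Lower survival could reflect the loss of peptidoglycan accumulation. Neither the vehicle nor the broth arm separates those possibilities. Blocking the first step, TarO, would instead prevent new WTA without trapping the carrier, and existing WTA should largely persist in these non-growing cells.

I wouldn't adopt the targocil arm, then. Use a TarO inhibitor such as tarocin A1 during the serum incubation, at a dose that leaves counts unchanged. Before interpreting survival, confirm that wall WTA stays near the broth level and that peptidoglycan still matches the vehicle-treated cells.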